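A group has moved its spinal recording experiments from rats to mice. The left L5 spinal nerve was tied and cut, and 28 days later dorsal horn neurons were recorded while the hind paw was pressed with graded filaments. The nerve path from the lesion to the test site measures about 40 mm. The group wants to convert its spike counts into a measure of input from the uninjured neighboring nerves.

A spike count reflects every route connecting skin to cord. It measures spared input alone only if L5 carries nothing from the paw.

In rats, that condition expires. Axons sprout just proximal to even a tight ligature, pass around it and rejoin the sciatic nerve. They can conduct from there by two weeks and reach the paw by three to four.

Taking 4 mm/day as an upper growth rate gives:

Earliest arrival in days ≈ distance in mm ÷ 4.

For 40 mm, that is ten days. Both the rate and the bypass are borrowed from rats, so this is a reason to check these mice rather than proof of reconnection.

Since day 28 offers no assurance, disconnection must be imposed:

1. Examine the ligature's ventral side under a dissecting microscope for a strand, which is translucent when young.
2. Record paw responses, free the stump, and sever it and all regrowth at the original lesion.
3. Record again.
4. Finally, confirm that sciatic stimulation evokes nothing in centrally cut filaments covering most of the L5 dorsal root.

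The remaining responses use spared afferents. The amount lost is not a pure measure of regenerated input, because re-cutting also removes spontaneous L5 firing and may change spinal excitability.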